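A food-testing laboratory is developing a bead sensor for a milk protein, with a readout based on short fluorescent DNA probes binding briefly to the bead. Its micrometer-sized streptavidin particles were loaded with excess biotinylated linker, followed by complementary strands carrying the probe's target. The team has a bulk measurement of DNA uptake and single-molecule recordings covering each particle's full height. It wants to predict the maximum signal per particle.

Signal arises when probes land, so start there. One accessible site receives k_on × c landings per second at probe concentration c. Multiplying by duration t and site number N gives the expected events, E ≈ N × k_on × c × t.

Tally individual events across each entire particle. Simulate E against N using the probe's on-rate and off-rate, and read N backward from your tally. Predict signal with those same rates.

Bulk uptake includes unreachable strands. Such beads can offer only hundreds of sites, a thousandth of nominal capacity. Evidence is limited, so measure each preparation.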